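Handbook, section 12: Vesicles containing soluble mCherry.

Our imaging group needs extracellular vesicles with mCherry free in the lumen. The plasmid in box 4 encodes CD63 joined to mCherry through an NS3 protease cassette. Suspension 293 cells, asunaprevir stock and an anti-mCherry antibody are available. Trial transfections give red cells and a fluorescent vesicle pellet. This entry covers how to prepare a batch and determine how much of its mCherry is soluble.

A pellet glows whether its cargo is free or tethered. CD63 carries the fusion into vesicles, and NS3 appears to cut slowly enough that some cargo arrives before being released. Cutting effectively ends by isolation.

1. Culture transfected cells serum-free at 37°C **without asunaprevir**. Inhibiting production and washing afterward leaves nearly all cargo tethered.
2. Include a small 3 µM asunaprevir culture to identify fusion, and an unanchored mCherry culture to measure passive loading.
3. At 48 hours, purify by differential centrifugation, iodixanol flotation and a PBS wash, keeping everything at 4°C to preserve the sample.
4. Analyze immediately or freeze at −80°C, because up to 72 hours of warming adds no appreciable release.
5. Blot cells and vesicles for mCherry. Fusion runs roughly 60 kDa above free cargo. Record free / (free + fusion) and free signal per particle, since early cutting can hide poor loading.
6. Digest with proteinase K, with and without detergent. Enclosed cargo should be lost only with detergent.

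The supporting evidence covers only Cre in one cell line, so verify mCherry with a warmed aliquot and these controls.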